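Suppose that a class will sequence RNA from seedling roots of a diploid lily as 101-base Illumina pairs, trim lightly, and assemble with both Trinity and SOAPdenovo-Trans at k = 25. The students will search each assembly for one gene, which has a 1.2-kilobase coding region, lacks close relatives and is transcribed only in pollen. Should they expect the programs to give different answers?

Two programs share one input treatment, an arrangement that penalises whichever it suits less. Bacterial mutants tested only at their parent's dose of protective indole can be misjudged for this reason. The penalty may well arise here, since light trimming can halve SOAPdenovo-Trans's recovery of conserved genes. A contest of completeness would call for giving it corrected reads trimmed with a Q15 sliding window.

However, trimming can affect the recovery only of transcripts that were sampled. A gene transcribed solely in pollen contributes no RNA to a root library, however well the reads are assembled. The class should keep its light trim, run both programs as planned, and expect the transcript to be absent from both.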